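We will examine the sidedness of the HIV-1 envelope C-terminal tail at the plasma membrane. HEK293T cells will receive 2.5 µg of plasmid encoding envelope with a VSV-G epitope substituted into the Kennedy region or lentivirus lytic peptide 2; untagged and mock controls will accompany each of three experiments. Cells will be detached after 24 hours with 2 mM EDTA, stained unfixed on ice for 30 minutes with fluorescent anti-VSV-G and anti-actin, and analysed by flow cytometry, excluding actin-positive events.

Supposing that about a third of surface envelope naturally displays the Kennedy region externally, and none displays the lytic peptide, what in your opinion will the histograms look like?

The signal begins with tagged envelope, so the substitution could alter its folding, delivery or orientation. To erase the Kennedy signal, however, it would have to remove most of the exposed population. Replacing one hydrophilic stretch with a short polar tag, leaving the membrane anchor intact, is unlikely to do that. Disrupting the amphipathic lytic peptide could affect trafficking more, but is unlikely to carry it across the membrane. Parallel anti-gp120 staining would confirm surface delivery.

Much envelope stays inside the cell or is endocytosed, and goes unseen. The remainder survives EDTA detachment, ice limits further uptake, and gp120 shedding leaves the tag behind on gp41. A third of the surface pool in overexpressing HEK293T cells should still be detectable. Leaky cells would expose internal tags in both constructs, but abundant actin should mark them for exclusion.

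The cytometer finally sums fluorescence per cell, so a third of molecules does not mean a third of cells. Each expressing cell should carry both orientations.

The Kennedy histogram should therefore show a broad right-shifted population or shoulder, with untransfected cells remaining at background. Its positive fraction will mainly reflect transfection efficiency and expression level. The lytic peptide histogram should essentially overlay the untagged and mock controls.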